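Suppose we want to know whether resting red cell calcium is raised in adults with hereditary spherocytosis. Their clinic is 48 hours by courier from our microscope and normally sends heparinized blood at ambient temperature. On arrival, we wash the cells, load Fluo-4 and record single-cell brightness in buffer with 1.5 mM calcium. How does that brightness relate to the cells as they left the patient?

Brightness reflects the balance between calcium entry and extrusion in the buffer. Plasma has been washed away, so preserving its calcium gains little, and fresh cells read similarly with or without chelation.

What carries over is damage. We can write:

shipped signal = fresh signal × D.

In warm heparin, metabolism drains glucose and ATP, membranes leak and extrusion probably weakens, so D exceeds one. Warm EDTA supplies no fuel either. Patient cells may have a larger D, so dividing by controls need not cancel it.

Bringing D toward one therefore calls for slower consumption and more fuel. Fill citrate-phosphate-dextrose-adenine (CPDA) tubes to volume, chill promptly and ship unfrozen at 4°C alongside healthy blood.

Returning calcium can briefly overload cells, so wash and load in buffer with glucose and calcium, then read at a fixed time after the signal levels off. Burst cells go uncounted, so measure hemolysis too.

This reasoning has thin experimental support, and laboratories disagree. Estimate D yourself as stored signal divided by fresh signal, using intermittently shaken patient and control blood at 24, 48 and 72 hours. Unless drift is small beside the disease effect, measure on site.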